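Why would a gene delivery vector measure several times its true size? Purified lentiviral particles can stick together in ordinary buffer, probably through their surface sugars, and light scattering reports each cluster as one big particle. Any instrument that cannot see inside a group will describe many small things as a few large ones.

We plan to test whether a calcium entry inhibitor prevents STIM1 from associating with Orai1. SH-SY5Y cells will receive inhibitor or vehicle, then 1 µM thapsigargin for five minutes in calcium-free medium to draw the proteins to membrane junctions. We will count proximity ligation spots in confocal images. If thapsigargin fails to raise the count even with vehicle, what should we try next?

This plan also scores objects whose members may lie too close to tell apart.

| Vector sizing | Proximity ligation |
|---|---|
| One vector particle | One pair's amplification product |
| Sticking in buffer | Crowding at a junction |
| One oversized particle | One enlarged spot |

The match suggests that association could rise while the count stays flat, leading you to discard a working assay. Spots can indeed enlarge without multiplying in these cells, although merging is an untested explanation. Other labs see counts rise, so find out which happens in yours.

Vector clusters can be dispersed with serum, but these clusters are the response you want, so change the measurement.

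- In unsaturated images of stimulated and unstimulated vehicle controls, record count, mean spot area and integrated intensity per cell.
- Use one threshold, set from single-antibody controls, with no watershed splitting or tight upper size limit.
- Adopt the measure that separates the controls most reproducibly before examining inhibitor-treated cells.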